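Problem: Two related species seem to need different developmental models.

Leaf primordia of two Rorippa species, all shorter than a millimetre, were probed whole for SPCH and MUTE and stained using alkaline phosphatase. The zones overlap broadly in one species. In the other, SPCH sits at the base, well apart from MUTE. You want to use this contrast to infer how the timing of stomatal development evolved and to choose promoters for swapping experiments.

An unstained stretch of a colorimetric whole mount can still contain isolated expressing cells. If these go unseen in one species, its SPCH zone looks truncated and separate from MUTE, and a detection limit passes for an evolutionary change.

To resolve this, remap both species before building constructs, using tyramide amplification even for single-probe samples.

1. Hybridize with DIG probes, wash stringently, quench with hydrogen peroxide and block.
2. Add mouse anti-DIG and peroxidase-labelled goat anti-mouse in turn, washing off each.
3. Apply Alexa Fluor 488 tyramide, with development short enough that sense controls remain empty.
4. Counterstain and clear in 1% Calcofluor White in ClearSee for two days.
5. Image the whole length confocally, checking in side views that speckled cells are epidermal.
6. Plot cell distance from the base divided by primordium length against primordium length divided by mature leaf length.

Proceed with the evolutionary interpretation if the separation persists. If distal SPCH cells appear, revise it. This failure is only thinly documented, and agreement between stains in one species does not vouch for its relative.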